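Compare overexpressed variants before the reporter saturates

When two overexpressed variants induce a reporter equally at one plasmid dose and 24 hours, it is unsafe to conclude that they are equally active. In transiently transfected pre-osteoblasts, wild-type BRIL and its MALEP variant can look alike at 24 hours, although the mutant gives roughly threefold more reporter activity at 9 hours.

Read early to expose such a difference. In 24-well plates, transfect 100 ng of reporter with 100 ng of wild-type, mutant or GFP plasmid, and lyse at about 9 hours. Alternatively, keep the 24-hour reading and titrate the effector from 100 down to 6.25 ng, using 100 ng of reporter and filling to 200 ng with GFP plasmid. Use the whole series, because a single reduced dose, such as 50 ng, does not reliably separate the variants. Either way, normalize to the GFP control, run triplicate wells in four or five independent experiments, and immunoblot at matching times and doses.

Pathways and reporters have a limited dynamic range. At high plasmid doses the response saturates, letting wild-type BRIL match the mutant, and the gap at lower doses occurs with comparable total protein. The limiting step is unknown. Saturation may also explain the convergence over time, since protein generally accumulates during the first day, but the mutant could instead begin signaling sooner. Early reading reveals the difference in either case, although the early ratio could reflect speed more than potency.

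If your system differs, read the dose series at 9 and 24 hours, and compare the variants where the signal is above the GFP baseline and still rising with dose. Run a time course before claiming greater potency from a gap that appears only early.

For mouse BRIL in MC3T3-E1 pre-osteoblasts, early reading works with both MEF2 and NFATc luciferase reporters, and titration works with MEF2 but is untested with NFATc. Cell type matters: in MLO-A5 bone cells the ordinary 24-hour assay already separates the variants, while in HEK293 neither is active. Both approaches are untested for human BRIL, other variant pairs and other bone lines, so treat a late tie there as unresolved. Whether the difference holds at endogenous expression is also unknown.

By default, include a reading at about 9 hours or a downward dose series, with matched protein measurements, before calling two activating variants equivalent.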